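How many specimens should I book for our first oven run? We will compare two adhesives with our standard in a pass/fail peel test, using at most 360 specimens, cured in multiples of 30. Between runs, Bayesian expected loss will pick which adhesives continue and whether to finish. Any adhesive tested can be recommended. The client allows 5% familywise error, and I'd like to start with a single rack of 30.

That booking is also a statistical choice, because it sets how little evidence can end the testing of a candidate that remains in contention.

When effort goes only where it could alter a decision, apparent certainties are left alone, including those produced by luck. They never get the further observations that would pull them back. This is the likely, though untested, explanation for the excess false positives in multi-arm clinical designs that drop arms this way.

One rack gives you ten joints per adhesive. If the standard happens to peel badly and gets no more oven space, both rivals will look better than they are, and the client may change adhesive for nothing. I would suspect the same excess here, and simulate before booking.

Dropping alone can breach the error limit, even if you test all 360 specimens and decide just once, so the first run must be sized to control it. Begin by confirming that a single-stage test of 360 has enough power and some false-positive allowance to spare. Add dropping, with equal pass rates and no early finish, and try first runs of 30, 60, 90 and upward until familywise error is 5% or less. Check power again, and only then tune the stopping threshold. Once fresh simulations confirm the whole design, book that first run.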